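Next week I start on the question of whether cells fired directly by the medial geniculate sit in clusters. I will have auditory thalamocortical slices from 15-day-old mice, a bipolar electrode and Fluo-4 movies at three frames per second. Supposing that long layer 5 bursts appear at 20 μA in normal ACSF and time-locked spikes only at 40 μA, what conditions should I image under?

Going below 20 μA to avoid these UP states would risk losing my direct responders too. Going above 40 μA would fill the movie with cells that fire only in bursts. I need to quiet the network itself.

I'll try 70 μA, checking that it evokes bursts trial after trial in normal ACSF and none in 4 mM Ca²⁺ and 4.2 mM Mg²⁺, with chlorides replacing phosphate and sulfate. The early field potential must remain, although even then some direct cells may fall silent. I'll image in that solution and attribute any clustering only to this possibly biased subset.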